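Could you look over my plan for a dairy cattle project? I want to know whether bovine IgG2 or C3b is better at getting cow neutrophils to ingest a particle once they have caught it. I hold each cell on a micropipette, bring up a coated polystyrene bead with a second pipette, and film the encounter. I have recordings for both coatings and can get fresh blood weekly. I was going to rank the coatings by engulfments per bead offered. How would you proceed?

Engulfment of a hand-delivered bead need not predict the fate of one caught in suspension. Human neutrophils readily take both IgG and C3b beads from pipettes, yet leave many bound C3b beads outside when freely mixed. Cattle may differ, so test them in suspension and keep your films for mechanics.

Attach an Atto647 oligonucleotide covalently to the beads, coat at matched densities, and leave some unopsonized. Shake about ten beads per cell, without serum, at 37°C for 10–25 minutes. Titrate the coatings to stay below the uptake plateau.

Chill and divide each sample. Add buffer to one half and 1 µM final complementary oligonucleotide bearing BlackBerry Quencher to the other, which darkens only exposed beads. Fix after ten minutes on ice.

By flow cytometry, obtain the background-subtracted mean fluorescence of all neutrophils with quencher (Q) and without (U). The same ratio for free beads gives r, which should be near zero. Rank the coatings within each cow by the internalized fraction, (Q/U − r)/(1 − r), and confirm bead location by confocal microscopy.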